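Heating coated nanotubes in oxygen is meant to measure their polymer by burning it off. I read that polyamine coatings come out too high even after subtracting a bare-tube blank, probably because coated tubes burn early and their carbon gets counted too.

Acid release is likewise meant to measure cells' maximum glycolysis. After the assay's drugs, though, even sugar-free cells give a reading, probably from overestimation or some unidentified acid. Both totals seem to include a contribution that the ordinary correction never sees.

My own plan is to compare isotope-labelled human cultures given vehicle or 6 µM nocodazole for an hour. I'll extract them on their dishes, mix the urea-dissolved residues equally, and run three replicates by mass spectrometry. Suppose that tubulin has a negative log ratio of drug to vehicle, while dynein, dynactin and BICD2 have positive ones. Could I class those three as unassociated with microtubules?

My ratio also assumes that the rest of a total stays put. The nuclei are my nanotubes, supposedly inert, and their contribution could appear with treatment, as the extra acid signal does. A gain there could outweigh a loss from microtubules, making me reject true binders.

For these proteins, and LIS1, a rise after nocodazole is known, apparently reflecting movement to the extraction-resistant nuclear envelope. Positive ratios would thus mean net redistribution, leaving microtubule binding open.

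I have no equivalent of a sugar-free well, so I need locations. I'll flag partners that rise together as possible relocations, then image them in both treatments, before and after extraction, starting at the nuclear rim.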